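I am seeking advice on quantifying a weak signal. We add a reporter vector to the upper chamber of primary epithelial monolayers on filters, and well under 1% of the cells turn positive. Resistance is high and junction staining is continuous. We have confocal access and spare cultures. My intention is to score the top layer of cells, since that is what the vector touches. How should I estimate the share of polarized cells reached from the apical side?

Scoring the top layer would favor stray unpolarized cells, which can sit on a perfectly tight sheet and account for most rare positives. Instead, stain nuclei, junctions and cell borders, and take full-height confocal stacks at steps of 1 µm or less. In orthogonal views, classify every positive as joined to its neighbors' junctional belt or lying over it. Report 100 × integrated positives / all integrated cells, listing overlying cells separately. Before calling those artifacts, test for extrusion by comparing unexposed filters, fixing earlier and searching apical washes for shed positives.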